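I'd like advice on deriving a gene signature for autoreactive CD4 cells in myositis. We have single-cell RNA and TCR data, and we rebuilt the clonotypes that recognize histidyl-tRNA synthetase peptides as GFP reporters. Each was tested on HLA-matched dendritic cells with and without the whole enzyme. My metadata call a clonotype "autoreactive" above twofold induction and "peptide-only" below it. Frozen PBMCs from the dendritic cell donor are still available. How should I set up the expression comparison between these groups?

Your signature depends on those labels, and the low-induction group may hide real autoreactive clones. Every dendritic cell makes this synthetase. Receptors that detect the resident enzyme can be active in both wells, score about onefold, and blur your contrast.

1. Go back to the raw GFP percentages and separate clones that were low in both wells from those high in both.
2. Retest with class II blocking antibody and matched isotype at 10 µg/mL each. Above all, include the wells without enzyme. Isotype minus blockade in those wells measures the HLA-dependent baseline. Reporters cultured alone will expose tonic signaling.
3. Thaw the PBMCs and run 300,000 per 50,000 reporters overnight in parallel. Calculate enzyme minus no enzyme, which may be clearer on these less potent presenters. Take thresholds from replicates and an irrelevant TCR.
4. Label clones with a blockable gain on either presenter as protein-reactive. Reserve "peptide-only" for quiet clones that ignore enzyme delivered in immune complexes that activate another reporter.

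Keep clones with only a blockable baseline in a separate group until knockdown and additional matched donors clarify what they see. Nobody knows how many to expect. Then run the expression comparison with and without them.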